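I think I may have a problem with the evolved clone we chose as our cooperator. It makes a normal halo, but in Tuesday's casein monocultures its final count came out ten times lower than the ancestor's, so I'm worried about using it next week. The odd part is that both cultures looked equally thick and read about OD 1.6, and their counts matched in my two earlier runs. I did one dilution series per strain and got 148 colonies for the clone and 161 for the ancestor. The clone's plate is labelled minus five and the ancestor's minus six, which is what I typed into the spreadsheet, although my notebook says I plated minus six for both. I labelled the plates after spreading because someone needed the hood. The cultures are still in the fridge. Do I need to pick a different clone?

No, keep the clone. This is almost certainly a labelling slip. Your notebook says minus six for both, the ODs agree, and the counts matched twice before. If both plates were minus six, 148 and 161 colonies are effectively the same result, about 1.5 and 1.6 billion CFU per mL if you spread 100 µL.

You can settle it before next week by replating the refrigerated cultures today. Vortex well, make two independent dilution series per strain, and plate minus five, minus six and minus seven. Label the plate bases before you go into the hood. Compare the strains with each other, since both may have lost a little viability in the fridge.

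- If the counts match, go ahead. Correct the spreadsheet, keeping the original entry and a note of why you changed it.
- If the clone really is tenfold lower, check a wet mount for clumps, which lower colony counts, then repeat with fresh cultures from your freezer stocks. I'd only consider another clone if the gap appeared there too.

The minus five plates will give you the answer at a glance. If the label was wrong, both strains will be crowded with roughly 1,500 colonies at that dilution.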